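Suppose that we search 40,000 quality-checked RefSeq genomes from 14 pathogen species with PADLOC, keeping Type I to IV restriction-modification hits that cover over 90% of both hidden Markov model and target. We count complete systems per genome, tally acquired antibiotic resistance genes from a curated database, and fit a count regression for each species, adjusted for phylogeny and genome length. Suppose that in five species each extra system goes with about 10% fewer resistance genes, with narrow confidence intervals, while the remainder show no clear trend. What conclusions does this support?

Shared ancestry could produce this pattern if a few heavily sequenced resistant clones happened to have few restriction-modification systems. However, the regressions already adjust for phylogeny, so lineage is unlikely to explain precise estimates pointing the same way in five species. Adjusting for genome length likewise accounts for larger genomes holding more genes of every kind.

The results support a modest, species-dependent negative association. In five species, each extra system goes with about 10% fewer acquired resistance genes, or about 19% fewer for two systems, while no association is established in the other nine. This is consistent with restriction limiting gene acquisition, without proving that mechanism.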